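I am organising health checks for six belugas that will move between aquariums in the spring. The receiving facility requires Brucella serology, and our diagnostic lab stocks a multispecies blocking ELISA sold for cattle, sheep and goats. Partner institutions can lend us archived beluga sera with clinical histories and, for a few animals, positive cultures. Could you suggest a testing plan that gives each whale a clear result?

The usual approach is to borrow the livestock dilution, but concentrated cetacean serum can inhibit these assays without Brucella exposure, which could wrongly stop a transfer.

Request the culture-confirmed sera, plus dozens from captive belugas with earlier negative serology, no wild contact and no compatible disease. Assay both sets in duplicate at 1:5, 1:10, 1:20 and 1:40. Test your six at the dilution that clears every negative while retaining the most confirmed positives, because diluting too far hides infections. With so few reference positives, describe that setting as provisional.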